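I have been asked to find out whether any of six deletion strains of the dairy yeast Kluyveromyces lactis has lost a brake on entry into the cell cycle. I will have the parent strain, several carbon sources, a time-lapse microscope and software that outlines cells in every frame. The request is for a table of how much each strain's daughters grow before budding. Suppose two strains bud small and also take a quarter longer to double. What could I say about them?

From that table alone, I could say little. With exponential growth, ln(budding volume/birth volume) equals specific growth rate times G1 duration, so a low gain could come from either factor.

In Saccharomyces cerevisiae at 30°C, wild-type daughters born equally large spend almost the same average time in G1 on carbon sources giving doubling times of 86–124 minutes. The slower cells simply add less and bud smaller, just as though a G1/S inhibitor were missing. That makes minutes the better score there. The rule isn't established for other species, so I need to check it in mine.

1. I will measure each strain's growth rate and find a medium that slows the parent to match the slowest mutant.
2. I will film the parent in that medium and in our usual one, then compare birth-to-budding times among daughters of the same birth size. If those times shift, I must treat minutes as confounded by growth rate too.
3. In the usual medium, I will record birth volume, budding volume and elapsed time for at least 100 daughters per strain, leaving mothers out.
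4. I will match birth sizes, since a strain with smaller newborns can show a longer overall G1 for that reason alone. A workable way is to find the interval containing 80% of each strain's birth sizes and split the mutant-parent overlap into ten bins of equal width.
5. In each bin I will subtract the parent's median duration from the mutant's, then average the ten differences. I will repeat this for volume gain.
6. I will read the two together. Less time and less gain suggest a missing inhibitor. Less time with normal gain is probably a false hit. Less gain alone is expected from slow growth. More time suggests a missing activator, though it is ambiguous in a very slow strain that also gains less.

If the parent's timing holds steady, strains that fall on both measures go forward to confirmation with at least 300 daughters each.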